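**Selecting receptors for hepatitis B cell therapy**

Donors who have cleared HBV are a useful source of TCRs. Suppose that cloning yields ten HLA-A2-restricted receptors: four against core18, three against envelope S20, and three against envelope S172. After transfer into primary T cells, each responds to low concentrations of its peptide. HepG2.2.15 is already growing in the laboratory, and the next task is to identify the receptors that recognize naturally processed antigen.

Begin with targets that differ in both antigen level and cell background. HepG2.2.15 stimulates core18 and S20 T cells strongly, yet an S172 receptor can miss it while recognizing S-transfected HeLa or infected HepaRG carrying HLA-A2, as well as the envelope-rich HepG2-SML line. Used alone, it could eliminate all three S172 candidates. Neither peptide pulsing, which bypasses processing, nor an S20 control would expose the error.

1. **Build the panel.** Transiently transfect HeLa stably expressing HLA-A2 with full-length, epitope-matched S, and prepare a core transfectant for the core18 receptors. Run HepG2-SML and HepG2.2.15 alongside, with antigen-negative HeLa-A2 and HepG2.
2. **Titrate the effectors.** Use TCR-positive cells at effector-to-target ratios of 1:1 to 1:50. Read IFN-γ and viability, allowing 72 hours for hepatoma targets.
3. **Validate by epitope.** A target qualifies once any receptor against that epitope responds antigen-specifically. If all fail, try both more antigen and a different background.
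4. **Make the cut.** Reject for nonrecognition only on a qualified target. Reject receptors that respond without antigen too.
5. **Rank within each epitope.** CD8 peptide curves often overlap, so assay purified, transduced CD4 cells for coreceptor independence. Multimer staining cannot substitute for function.
6. **Confirm on infected liver cells.** Differentiated HepaRG requires introduced HLA-A2. Withdraw hydrocortisone when adding T cells and stop at about two days, since the targets tolerate this change poorly. Measure IFN-γ, ALT release, HBeAg and viral DNA. Express DNA per well, because T-cell proliferation distorts per-cell values.

Evidence for the S172 miss is sparse. Low envelope expression plus modest avidity may explain it, although background may contribute. To separate these causes, vary expression in one background, then compare both with the same construct at similar antigen and HLA levels. HepG2.2.15 remains useful for core18 and S20, but no line proves presentation in patients' hepatocytes.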